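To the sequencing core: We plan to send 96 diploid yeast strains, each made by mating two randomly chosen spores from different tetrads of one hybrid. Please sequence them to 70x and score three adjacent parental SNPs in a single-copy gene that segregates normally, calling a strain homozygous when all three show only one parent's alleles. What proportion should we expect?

Thin coverage is the usual worry, but at 70x an allele is very unlikely to go unsampled by chance. A call resting on so little sequence does resemble a known trap, in which scarce events are sought among so many ordinary cases that mistakes dominate. Crystallographers meet it when variable protein loops generate more apparent binding events than real ligands do. In genome-wide scans of vegetatively passaged yeast, tracts under ten SNPs can be spurious, probably from diploid genotyping error, so we require ten and calibrate against all four spores of tetrads.

That swamping needs true events to be rare. You are scoring one preselected locus after meiosis and mating, where homozygotes are as common as heterozygotes. We'll use your three-SNP rule as requested. Provided the gene is not linked to the mating-type locus, expect about half the strains to be homozygous, roughly 24 for each parent, give or take sampling variation.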